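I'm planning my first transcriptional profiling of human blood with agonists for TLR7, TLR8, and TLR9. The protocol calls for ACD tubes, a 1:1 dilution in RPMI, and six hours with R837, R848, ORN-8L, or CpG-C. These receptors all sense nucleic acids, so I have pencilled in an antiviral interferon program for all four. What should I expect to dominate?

Split your predictions by chemistry. R837 and R848 are small molecules and should give interferon signatures, with inflammation too from R848. For the oligonucleotides, CpG-C and ORN-8L, predict mainly IL-1/NF-κB genes and weak or absent interferon. Receptor biology and PBMC data can point you to the wrong dominant program in this matrix.

Treat that as a starting expectation. Support is limited, other groups have had mixed results, and different doses, anticoagulants, or longer incubations may yield interferon. Test it by running a dilution series of each oligonucleotide on blood and PBMCs from the same draw. Keep R848 as your interferon production control and add recombinant IFN-α for responsiveness.

Read out two gene sets, one with IL1B, IL1A, IL6, TNF, CCL3, and NFKBIA, and one with IFIT1, ISG15, MX1, and RSAD2. Report what percentage of each at least doubles over that donor's unstimulated sample. Interferon confined to PBMCs, with working blood controls, points to the matrix. Also rule out endotoxin as the source of any inflammation.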